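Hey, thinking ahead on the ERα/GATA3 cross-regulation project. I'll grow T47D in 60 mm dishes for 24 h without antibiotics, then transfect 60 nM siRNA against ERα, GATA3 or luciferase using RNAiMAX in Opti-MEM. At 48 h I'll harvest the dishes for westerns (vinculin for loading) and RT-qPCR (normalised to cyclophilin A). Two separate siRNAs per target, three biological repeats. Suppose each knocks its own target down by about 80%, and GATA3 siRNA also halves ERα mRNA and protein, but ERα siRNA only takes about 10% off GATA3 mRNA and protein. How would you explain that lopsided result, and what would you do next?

Since both knockdowns reach about 80%, unequal silencing is a poor explanation. Could averaging hide cells that respond differently? That level of knockdown means at least about 80% of the original target signal came from cells that responded, so untransfected cells could only dilute the GATA3 effect slightly. Hiding a halving would take large, opposing responses in different cells, and nothing here suggests that.

Equal knockdown needn't mean equal loss of function, though. The remaining 20% of ERα might sustain GATA3, or ERα might contribute little if oestrogen is scarce. Ordinary serum-containing medium usually supports ERα activity, so scarcity matters mainly if you leave the cells in Opti-MEM alone.

I'd read this as real asymmetry under your conditions: ERα expression depends substantially on GATA3, while GATA3 is largely maintained despite ERα depletion at 48 h. The matching mRNA and protein changes point to regulation at the transcript level, and the 10% drop may be indistinguishable from zero. Next, measure GREB1, PGR and TFF1 in your existing cDNA to confirm that ERα signalling fell. Then test the weak arm with fulvestrant over 24–96 h and with oestradiol after hormone depletion. For the strong arm, use nascent ESR1 RNA, GATA3 ChIP at ESR1 enhancers and rescue with siRNA-resistant GATA3.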